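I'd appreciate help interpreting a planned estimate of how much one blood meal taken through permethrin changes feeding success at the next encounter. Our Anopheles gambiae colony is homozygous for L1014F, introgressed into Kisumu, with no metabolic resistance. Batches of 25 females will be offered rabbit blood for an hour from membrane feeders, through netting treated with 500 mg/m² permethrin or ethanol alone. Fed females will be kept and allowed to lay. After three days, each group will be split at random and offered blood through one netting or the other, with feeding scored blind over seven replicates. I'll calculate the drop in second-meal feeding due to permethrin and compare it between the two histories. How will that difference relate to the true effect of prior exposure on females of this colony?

Let's draw the four groups: two first-meal histories, each split between permethrin and control netting. This kind of comparison comes from experiments on interchangeable subjects, and it assumes the histories differ only in what happened to them. We randomise the second encounter, but females enter it only by feeding at the first, so we need to ask what that filter selects.

Could we be keeping the genetically less sensitive ones? In a field population segregating for kdr and detoxification alleles, certainly. Feeding through permethrin would enrich particular genotypes, and their later success would look like an effect of experience. Here, though, every female is homozygous for L1014F, the background is a long-established laboratory strain, and metabolic resistance is absent. Some background variation will remain, but the major differences that selection could act on have been removed.

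We could still select on size or eagerness to feed. To the extent that these raise feeding equally on both nettings, they cancel when we calculate the drop within each history. What matters is a lasting individual difference in the response to permethrin specifically. As a rough illustration, if half the females feed through permethrin and such differences give a correlation of 0.1 between encounters, we gain about five percentage points by selection. To manufacture a twenty-point effect we would need a correlation near 0.4, persisting through a blood meal and egg laying. That is a lot to ask of uniformly reared females of this colony.

So we should expect the difference to approximate the true effect of a previous meal through permethrin, with inherited selection unlikely to explain a substantial result. A smaller drop in previously exposed females would mean that exposure reduced their subsequent feeding inhibition. The estimate applies to females that feed and survive to day three, so we should report those proportions alongside it.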